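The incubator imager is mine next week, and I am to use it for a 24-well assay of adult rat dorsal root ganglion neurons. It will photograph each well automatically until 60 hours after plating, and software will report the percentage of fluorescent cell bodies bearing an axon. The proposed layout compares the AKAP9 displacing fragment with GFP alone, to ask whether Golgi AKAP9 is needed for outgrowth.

An incubator will not make this a short experiment. The fragment reduces these neurons' long-term viability, and the software could count dying cells as axonless. I will fill the wells with CRISPR knockouts and non-targeting controls instead, confirm depletion by staining, and review the image series so that deaths get their own column. Knockout may only buy time, as the harm could stem from losing Golgi AKAP9 itself. The fragment stays reserved for brief assays in healthy cells, and I will call reduced outgrowth a defect only if knockout survival matches the controls.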